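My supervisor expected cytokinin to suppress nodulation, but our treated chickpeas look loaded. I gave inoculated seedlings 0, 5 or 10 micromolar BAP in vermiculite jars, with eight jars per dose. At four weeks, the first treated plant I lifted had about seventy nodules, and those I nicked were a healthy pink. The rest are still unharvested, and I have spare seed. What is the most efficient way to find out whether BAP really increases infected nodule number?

Normally you would count pink centres, but mature BAP-induced chickpea pseudonodules can be pink without containing rhizobia. Counting them could make inhibition look like stimulation. Peripheral vascular bundles occur in both structures, so examine the cells.

1. Raise age-matched references: uninoculated BAP plants as negatives, inoculated solvent plants as positives, and uninoculated solvent plants to reveal contamination. Evidence for pink pseudonodules is thin, and these will show how your cultivar behaves.
2. Count all structures on each plant and draw a random sample from that plant, ignoring colour. Pink ones need sectioning too.
3. Embed in 3% agarose, cut 100 micrometre vibratome sections through the centre, and stain with 0.05% toluidine blue at pH 4.4, setting the timing on your references.
4. Score large central cells with dark purple contents as infected. Score a structure as uninfected if several sections show only smaller cells unstained inside. List decayed ones as unscorable.
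5. Multiply each plant's total by its own infected fraction, then compare doses. Never borrow a fraction from another treatment.

This establishes infection, while nitrogen fixation needs a separate assay.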